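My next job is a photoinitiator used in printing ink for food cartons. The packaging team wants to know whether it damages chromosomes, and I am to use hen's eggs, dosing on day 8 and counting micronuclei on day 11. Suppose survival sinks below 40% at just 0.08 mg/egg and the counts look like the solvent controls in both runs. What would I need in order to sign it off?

A quick sign-off would mistake proof of exposure for proof that a genotoxin would have shown itself. Benzo[a]pyrene is strongly toxic at around 0.03 mg/egg on day 8 and comes out negative, and potassium dichromate is caught only some of the time. My ceiling would be well under the rough 1 mg/egg mark for retesting.

On day 9, eggs take about tenfold more benzo[a]pyrene and twofold more dichromate, and both raise micronuclei. The extra dose is the likeliest explanation, though I can't exclude embryo age or the shorter time to sampling. I am also leaning on unrepeated work with two genotoxins in White Leghorns, so I should check the schedule here.

First, I'll divide one batch of our eggs. One group gets benzo[a]pyrene at its day-8 limit on day 8, another gets the same on day 9, and a third gets ten times that on day 9. I'll read coded day-11 slides against solvent controls. A response confined to the tenfold group means that I must raise the dose as well as delay it. Responses in both day-9 groups, with none from day 8, mean that timing itself counts. If day 9 brings only dead embryos or flat counts, I must calibrate the schedule before believing its negatives.

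Second, I'll redo range-finding for the photoinitiator on day 9, stepping up from its day-8 limit to the highest dose that leaves at least 40% viable. This deserves the most care, since reusing the old doses would waste any added tolerance.

Third, I'll dose once on day 9, up to that new limit, and sample on day 11 with controls and coded slides. I won't dose on days 8, 9 and 10, because that can deliver more compound without improving detection.

If day 8 turns out as supposed, the report stays unsigned until this retest is scored.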